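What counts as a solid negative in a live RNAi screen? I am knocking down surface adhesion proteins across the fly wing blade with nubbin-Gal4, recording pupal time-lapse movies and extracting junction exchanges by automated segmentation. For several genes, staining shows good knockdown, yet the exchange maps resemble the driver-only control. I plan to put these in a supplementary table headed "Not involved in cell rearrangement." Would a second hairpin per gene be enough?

A second hairpin under that driver would share the first one's blind spot. Adjacent junctions compete, and lowering adhesion across the whole blade can leave their relative strengths intact. The same hairpin might disrupt exchanges when only certain cells express it.

Retest with small, fluorescently marked flip-out Gal4 clones. Have your pipeline attach knockdown status to all four cells of each quartet and to the ring around them, because the protein may work at that outer interface. Then bin quartets by where the knockdown falls (old contact, new contact or ring) and whether it affects one or both cells of a pair. A simple clone-versus-background average can hide the responsive bin.

Over a window long enough for control exchanges to finish, compute this for each bin:

Defective fraction = (old junction retained + stalled at a vertex + missorted) / quartets scored.

Compare with clone-free regions of the same wing and with blade-wide knockdown. Evidence for this behavior is narrow, coming from the retina, and RNAi can leave residual protein, so stain the clones too. Head the current table "No defect detected with uniform knockdown."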